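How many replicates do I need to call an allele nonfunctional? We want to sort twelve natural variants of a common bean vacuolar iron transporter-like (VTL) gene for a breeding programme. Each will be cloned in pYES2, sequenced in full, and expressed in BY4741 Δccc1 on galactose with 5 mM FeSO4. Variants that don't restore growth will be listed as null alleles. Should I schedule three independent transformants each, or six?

Best answer: Cloning errors are the obvious source of spurious nulls, but sequencing every insert takes care of those.

Consider instead what all your replicates have in common. Repetition protects against things that vary between repeats. If a shared condition, such as the host's genetic makeup, prevents an effect from appearing, further repeats only make the wrong answer look more secure.

Every one of your transformants will be BY4741. There are legume VTLs that partially complement Δccc1 in DY150, which derives from W303, and fail to do so in BY4741. The cause hasn't been identified, and the observation covers very few proteins, so your bean gene may or may not be affected. If it is, functional alleles could go to the breeders labelled as nulls, with six colonies agreeing on each.

Three transformants is a reasonable start, and the time saved should go into obtaining DY150 Δccc1 and its parent. Schedule a pilot there with your reference allele, an Arabidopsis VIT1 control, and both strains carrying empty vector. Include a VTL known to complement if you can, since VIT1 doesn't prove that weak rescue is detectable. Once the reference allele separates clearly from the empty-vector mutant, run all twelve in fivefold dilutions, with and without iron. For failures, allow time to try less iron and check protein accumulation and localisation. Any variant that has failed only in BY4741 belongs in a column marked "inconclusive" until it has been retested in DY150.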